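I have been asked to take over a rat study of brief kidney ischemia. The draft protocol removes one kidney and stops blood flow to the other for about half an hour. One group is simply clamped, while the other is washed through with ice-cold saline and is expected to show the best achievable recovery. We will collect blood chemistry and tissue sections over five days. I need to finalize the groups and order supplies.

My most important step is to choose a preservation solution for the group meant to be protected. I will order histidine-tryptophan-ketoglutarate (HTK) and use it at 4 °C, where it works best. The draft assumes that cold is enough, but saline does about as much damage at 4 °C as at 15 °C, and more than HTK does.

The draft's expected ranking could even be backwards. A warm, blood-filled rat kidney tolerates 30 minutes fairly well, with creatinine falling by day 3. Flushing with cold saline can raise the peak and leave necrosis through day 5.

Not every lab finds this, and the support comes from male rats without transplantation, so I will test it. I need both fluids at both temperatures, shams, clamping alone, and vessel incision and repair without flushing. All ischemic groups get the same ischemia time. I will measure creatinine and urea at baseline and on days 1, 3 and 5, score necrosis on those postoperative days, and test two-sided. I will not assume that HTK beats leaving the blood in.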